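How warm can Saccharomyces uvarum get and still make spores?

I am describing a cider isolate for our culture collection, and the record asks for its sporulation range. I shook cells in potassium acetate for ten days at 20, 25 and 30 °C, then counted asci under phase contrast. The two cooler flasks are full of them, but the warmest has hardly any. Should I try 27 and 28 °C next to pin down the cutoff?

Best answer: Retry 30 °C on plates first. Near its hot limit, a strain can barely sporulate in liquid yet form mostly asci on agar, so your cutoff may reflect the method.

Grow three colonies overnight, each in 5 mL YPD at 25 °C. Pellet, resuspend in 450 µL sterile water, and spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Plate the cooler controls too, and count asci after ten days. Plates don't rescue every isolate, so record the method beside whichever limit you find.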